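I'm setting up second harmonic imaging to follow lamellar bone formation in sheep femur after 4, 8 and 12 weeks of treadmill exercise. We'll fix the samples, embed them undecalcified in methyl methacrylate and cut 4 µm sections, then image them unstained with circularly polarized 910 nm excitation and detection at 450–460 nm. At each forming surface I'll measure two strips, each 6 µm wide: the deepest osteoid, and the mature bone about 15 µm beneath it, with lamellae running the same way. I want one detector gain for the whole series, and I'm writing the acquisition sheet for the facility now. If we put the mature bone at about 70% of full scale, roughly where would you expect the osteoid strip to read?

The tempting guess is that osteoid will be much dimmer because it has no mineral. However, the light comes from ordered collagen molecules, which both strips contain. What does your proposed setting assume about them? With bone at 70%, anything more than about 1.4 times as bright will clip. A dimmer strip would still be measurable, whereas a clipped one is lost, so the gain belongs on whichever tissue is brighter.

Your description cannot settle which that is. Matched lamellae and circular polarization limit orientation effects, and one would expect little attenuation through 4 µm, so an argument from optics might suggest similar readings. That leaves untested the assumption that collagen yields the same signal before and after mineralization. Experimental evidence, so far limited, indicates that deep osteoid is consistently brighter than adjacent mature lamellar bone, despite having few assembled fibrils. Attenuation by mineral is suspected but has not been established.

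Expect your osteoid strip to exceed 70%, perhaps reaching the top of the scale. The direction is dependable for thin undecalcified sections, while the size needs measuring in yours. Have the facility read a few paired strips from each of the 4, 8 and 12 week groups, then fix the single gain with the brightest osteoid at about 70%.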